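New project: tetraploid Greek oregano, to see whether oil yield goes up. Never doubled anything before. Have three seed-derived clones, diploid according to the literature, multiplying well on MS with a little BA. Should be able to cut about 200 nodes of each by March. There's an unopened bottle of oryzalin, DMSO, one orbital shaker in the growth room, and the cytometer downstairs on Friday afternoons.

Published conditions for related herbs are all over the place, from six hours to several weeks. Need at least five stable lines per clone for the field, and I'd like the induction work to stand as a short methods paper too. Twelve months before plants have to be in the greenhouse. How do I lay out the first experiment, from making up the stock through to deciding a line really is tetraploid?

I'd test 0, 15, 30 and 60 µM oryzalin for 24 or 48 hours, in three separate runs with eight nodes per flask. That uses 192 nodes per clone and gives true replication for the paper. First check each parent by flow, trying woody plant buffer with PVP if phenolics spoil the peaks.

Dissolve 34.6 mg oryzalin in 5 mL DMSO for a 20 mM stock, and freeze aliquots in the dark. Add it aseptically to cooled liquid MS, bringing every flask to 0.5% DMSO. Shake at 100 rpm, rinse three times in sterile water and plate on your usual medium. Swelling and stalling are normal.

Record survival at four weeks, subculture twice, then screen new leaves at about month three with an internal standard. Screen the solvent controls the same way, since in some plants shaking with solvent alone gives a few tetraploids and mixoploids. Track every shoot to its original node, counting one line per node. Analyse tetraploids per starting node with a binomial model, treating flasks as replicates. Credit oryzalin only with yield above the matching control, though a stable tetraploid is useful whatever caused it.

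Accept a line when its G1 peak is twice the parent's, with no diploid peak, in two tests a subculture apart and again after acclimatisation. Aim for eight lines per clone to cover losses. If you are short at month four, repeat the best treatment (or raise the dose if none beat the control) and reculture nodes from mixoploids.

Start rooting by month nine, including confirmed diploids from the solvent controls, so your oil comparison uses plants with the same culture history.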